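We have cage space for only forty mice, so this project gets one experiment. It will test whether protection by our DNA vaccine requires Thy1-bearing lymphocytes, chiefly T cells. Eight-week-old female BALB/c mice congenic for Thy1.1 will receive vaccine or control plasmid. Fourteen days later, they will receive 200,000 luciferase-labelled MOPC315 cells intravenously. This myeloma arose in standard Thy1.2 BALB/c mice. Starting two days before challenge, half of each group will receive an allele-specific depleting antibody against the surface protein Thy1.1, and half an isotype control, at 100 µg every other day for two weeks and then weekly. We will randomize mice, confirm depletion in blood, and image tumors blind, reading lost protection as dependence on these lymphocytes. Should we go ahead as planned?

An antibody against Thy1 could confuse this experiment if it also bound the tumor, since killing myeloma cells would mask the loss of immune protection. Thy1 is not confined to T cells, so I would not rely on the tumor's lineage to exclude that. But MOPC315 arose in Thy1.2 mice, and any Thy1 it expresses must be that form. The antibody recognizes only Thy1.1, so its targets belong to the host.

The same mismatch makes me consider rejection. If the tumor displays Thy1.2, the hosts could see it as foreign. However, the two forms differ by a single amino acid, and the mice share the tumor's major histocompatibility type, so this is a weak barrier. Any response to it, or to luciferase, would also occur with control plasmid. The two control-plasmid groups show how depletion changes tumor growth without vaccination, allowing the vaccine's contribution to be separated.

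Next I consider whether depletion comes at the right time and lasts. It begins twelve days after vaccination, leaving initial priming undisturbed, and precedes the challenge. Dosing every other day and then weekly should suppress returning cells, while the blood checks would expose a substantial failure. Some natural killer and other innate lymphoid cells may disappear too, but the question concerns Thy1-bearing lymphocytes, so their removal fits the stated interpretation.

That leaves the numbers, given that there is no second attempt. Forty mice across four groups gives ten per group. Tumors in two of ten protected mice against eight of ten depleted mice would give a two-sided exact probability of about 0.02, and quantitative imaging carries more information than those simple counts. A subtle partial contribution could be missed, but a requirement for these cells predicts a large effect. Randomization and blind imaging protect that comparison from bias.

None of these concerns undermines the design, and I am reasonably confident that lost protection would mean what you intend it to mean. You should go ahead as planned.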